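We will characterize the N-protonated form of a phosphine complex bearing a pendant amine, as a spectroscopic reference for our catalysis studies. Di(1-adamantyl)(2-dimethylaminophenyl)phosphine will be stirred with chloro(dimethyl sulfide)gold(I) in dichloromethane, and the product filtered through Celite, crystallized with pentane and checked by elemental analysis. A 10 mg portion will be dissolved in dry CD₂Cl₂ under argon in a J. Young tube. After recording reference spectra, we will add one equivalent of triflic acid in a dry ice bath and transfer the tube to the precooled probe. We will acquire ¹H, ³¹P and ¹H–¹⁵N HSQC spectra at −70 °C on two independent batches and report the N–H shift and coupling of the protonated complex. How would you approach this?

The first thing to settle is where the proton will go. In the free ligand, the electron-rich phosphorus would compete for it, but in the gold chloride complex that lone pair is occupied. Gold(I) strongly prefers linear P–Au–Cl coordination, leaving the dimethylamino group essentially uncoordinated. Although it is only an aniline, triflic acid is easily strong enough to protonate it.

Loss of chloride or ligand is conceivable, but the Au–P bond is robust, triflate is a poor ligand, and there is no halide abstractor. With one equivalent of acid at low temperature, N-protonation should dominate. Your before-and-after ³¹P spectra would expose substantial decomposition, while crystallization and elemental analysis address residual dimethyl sulfide and free phosphine.

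Proton exchange could erase the N–H correlation, but dry solvent, argon and −70 °C all work against that, and CD₂Cl₂ remains liquid. The proton will probably sit close to gold and may hydrogen bond to it, affecting both shift and coupling. That would be a real property of this cation, and it does not undermine a reference reported for this solvent, counterion and temperature.

Sensitivity also looks adequate. I estimate roughly 15 µmol of complex, or about 25 mM in 0.6 mL, which should allow natural-abundance, proton-detected ¹⁵N work on a reasonably sharp signal, though it may take hours. The one-bond coupling can be read from the HSQC acquired without ¹⁵N decoupling. The acid charge is small, roughly 1.4 µL, but underdosing should show up as residual starting material or averaged signals, and the second batch checks for dosing effects. An N–H cross-peak would directly establish the protonation site.

I would go ahead as planned. I am fairly confident that you will obtain the intended ammonium complex, and the remaining risks are ones your spectra should reveal.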